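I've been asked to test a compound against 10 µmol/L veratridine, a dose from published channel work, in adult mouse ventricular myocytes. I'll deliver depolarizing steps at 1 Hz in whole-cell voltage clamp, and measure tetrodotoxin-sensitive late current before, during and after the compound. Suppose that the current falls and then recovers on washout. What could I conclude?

Rundown is the obvious objection, but a current that had simply run down wouldn't come back on washout.

What makes me pause is a channel-level dose going into repeatedly stimulated cells. Small effects can snowball when each cycle leaves something behind. In intact, paced mouse myocytes, about 20 nmol/L can provoke unpaced calcium transients, and higher doses overload them irreversibly, so there I'd titrate from nanomolar levels against the event count.

That sensitivity probably requires depolarization to lengthen and sodium to accumulate. In my recordings, though, the amplifier sets the voltage and the pipette dialyzes sodium. These are the very conditions that micromolar doses were chosen for, and I need enough modified channels to measure their current.

I could conclude that the compound reversibly reduces veratridine-induced late current, leaving selectivity open. I'll use 10 µmol/L as planned.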